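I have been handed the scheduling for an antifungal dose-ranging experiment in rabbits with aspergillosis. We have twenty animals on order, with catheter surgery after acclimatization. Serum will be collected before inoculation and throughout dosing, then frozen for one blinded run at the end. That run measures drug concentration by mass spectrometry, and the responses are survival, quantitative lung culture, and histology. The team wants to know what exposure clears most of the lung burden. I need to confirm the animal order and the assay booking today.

My one hesitation is whether anything in those tubes needs reading before we commit the animals. It would if serum galactomannan were the response. Uninfected rabbits can have a persistently high index that later looks like drug failure, so in that design I would want baseline results before allocation, with reserves available.

Here, though, the serum only supplies drug levels. Background galactomannan does not directly affect survival, colony counts, or tissue sections. Screening for it would reject usable rabbits and protect none of our endpoints. The single blinded run can stand, provided the drug is stable for that long in the freezer.

Afterward I will estimate each animal's exposure, X, and fit log lung burden to E = E0 − Emax × X^H/(X50^H + X^H), with E0 the untreated burden, Emax the largest reduction, X50 the half-maximal exposure, and H the slope. I will check that survival and histology point the same way.

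I am confirming the twenty rabbits and the booking as written.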